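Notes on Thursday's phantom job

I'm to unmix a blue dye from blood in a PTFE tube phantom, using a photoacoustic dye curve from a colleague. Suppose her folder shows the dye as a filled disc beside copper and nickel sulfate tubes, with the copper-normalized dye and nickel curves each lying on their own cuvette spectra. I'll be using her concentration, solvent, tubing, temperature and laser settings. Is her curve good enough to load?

What would stop me? I'd worry about behavior like that of indocyanine green in narrow PTFE, which gives a ring, more level bands and a redshift of around 20 nm. With nickel matching and the dye off, I'd shelve the curve.

Here, though, nickel's agreement vouches for the scanner, and the dye reproduces its own cuvette spectrum. The disc alone wouldn't persuade me, but those two matches do. Since I'm changing none of her conditions, there is nothing to repeat. I'll load her curve as it stands and start unmixing.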